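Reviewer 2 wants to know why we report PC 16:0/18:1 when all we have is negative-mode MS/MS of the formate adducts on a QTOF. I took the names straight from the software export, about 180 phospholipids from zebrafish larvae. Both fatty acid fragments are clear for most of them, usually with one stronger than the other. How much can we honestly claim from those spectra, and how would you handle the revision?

You can claim the two fatty acids, but not their sn positions, so report PC 16:0_18:1. The slash asserts position. The sn-2 fragment is usually stronger for PC, but the ratio depends on chains, headgroup and collision energy, and positional isomers often coelute.

1. Use underscores wherever both fragments are clear and add up to the precursor.
2. Report the rest as sum compositions, such as PC 34:1.
3. Check headgroup evidence (loss of 60 for PC formate adducts), and flag spectra with several chain pairs.
4. Remove any double bond positions or geometry, and update figures and supplements.

Then reply: "We agree that our spectra establish acyl composition but not sn position, and have revised the names to follow LIPID MAPS shorthand." You shouldn't need new experiments unless a conclusion depends on position.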